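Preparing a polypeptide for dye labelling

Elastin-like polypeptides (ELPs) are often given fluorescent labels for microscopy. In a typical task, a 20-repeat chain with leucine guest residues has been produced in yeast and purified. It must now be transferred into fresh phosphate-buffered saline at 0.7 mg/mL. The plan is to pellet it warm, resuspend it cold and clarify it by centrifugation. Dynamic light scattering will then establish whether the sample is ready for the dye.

A clean size reading after clarification can conceal a large loss of protein. Although long ELPs usually dissolve on chilling, short leucine chains may persist as aggregates far below the temperature at which they formed. The risk of loss rises above about 0.4 mg/mL.

Heat only until aggregation occurs, centrifuge without delay and transfer the pellet directly to ice. If the labelling reaction permits, allow more than 2.5 mL of ice-cold buffer per milligram. Dilution is not a dependable cure, so sonicate the suspension in an iced bath before clarifying it. Begin with 30 minutes and keep replenishing the ice.

Take the scattering measurement before the spin, using a prechilled cuvette at 5 °C. Sizes under about 10 nm indicate dissolved chains. Sizes of hundreds of nanometers or more call for additional cold buffer and further sonication.

Evidence across laboratories is inconsistent, and these starting values may not transfer to a yeast product. Verify them by measuring soluble recovery from a small portion before committing the whole preparation.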